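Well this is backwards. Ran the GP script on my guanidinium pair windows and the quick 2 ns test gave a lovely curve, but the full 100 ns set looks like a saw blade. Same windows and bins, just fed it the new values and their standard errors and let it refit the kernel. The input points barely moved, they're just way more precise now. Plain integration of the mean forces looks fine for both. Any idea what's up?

My bet is that fixing the noise at your standard errors collapsed the kernel length scale. Your error bars shrank about sevenfold, but kernel mismatch and binning biases don't shrink with longer runs. They used to pass as noise, and now the GP wiggles to hit them. Plain integration ignores the error bars, which suggests your simulations are fine.

Compare the two fitted length scales, then run the 100 ns values with the 2 ns kernel and errors. If that's smooth, refit the 100 ns set with two unknown noise variances, one for histogram values and one for mean forces, learned along with the kernel. Keep block-averaged errors as a comparison, expecting the fitted noise to be larger. Check that the contact well survives and the curve agrees with plain integration.

If it's still jagged, look at where the residuals are large. If they're patterned by window, allow for correlations between bins in a window. Fitting mean forces alone will show whether the histogram values are responsible.

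If they cluster at the repulsive wall or contact minimum, one very smooth kernel can't describe both that region and the flat tail. Trim the steepest points and try Matérn 5/2.

If the length scale hardly changed between runs, suspect an ill-conditioned matrix, and add diagonal jitter of about 1e-6 times the prior variance.

As a fallback, bound the length scale below by the window spacing. Otherwise, plain integration with block-bootstrap errors is perfectly publishable.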